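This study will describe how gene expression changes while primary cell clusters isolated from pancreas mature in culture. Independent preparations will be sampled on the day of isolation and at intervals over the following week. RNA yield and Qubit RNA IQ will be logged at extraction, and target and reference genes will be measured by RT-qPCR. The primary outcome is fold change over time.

Sample eligibility will be decided by electrophoretic RNA integrity number (RIN) before reverse transcription. IQ will not qualify a sample, because it may remain acceptable despite severe degradation and poor amplification. Damage concentrated in early harvests could create a false rise in expression that survives normalization.

Acinar contamination will be logged at every harvest, and early material will be considered degraded pending testing. For neonatal pig islets, RIN of roughly 2 to 3 is anticipated on days 0 and 1.

Samples at RIN 7 or higher will be accepted, those from 5 to 7 flagged, and the rest excluded or recollected. Compared time points must have similar integrity. A plot of unnormalized reference Ct against RIN, at constant input, will check the cutoff. Should early harvests fail entirely, the baseline will move to the first passing day, and any short-amplicon analysis of earlier material will be exploratory.

Because IQ's shortcomings are only lightly documented, we will compare it with RIN and Ct across the full quality range. Reports will give RIN and exclusions for each time point.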